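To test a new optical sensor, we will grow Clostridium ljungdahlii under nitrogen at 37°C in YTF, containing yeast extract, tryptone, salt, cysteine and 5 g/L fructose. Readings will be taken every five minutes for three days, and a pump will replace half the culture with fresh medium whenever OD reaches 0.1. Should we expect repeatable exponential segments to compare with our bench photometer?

**Review.** I paused over a medium with no deliberate source of trace nutrients, since cells that exhaust one will falter with fuel to spare. Fly cells overproducing Hedgehog protein, for example, can outrun the cholesterol in complete medium and leave the protein unprocessed. In full YTF batches, this clostridium similarly outgrows its iron, and exponential growth ends long before the fructose does.

That requires enough biomass to use up the supply. Here the culture stays below a tenth of the density that plain YTF supports, and every dilution brings fresh iron, so the depletion never develops. Expect a regular sawtooth of exponential rises once the culture has settled. I recommend running it in standard YTF as written.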